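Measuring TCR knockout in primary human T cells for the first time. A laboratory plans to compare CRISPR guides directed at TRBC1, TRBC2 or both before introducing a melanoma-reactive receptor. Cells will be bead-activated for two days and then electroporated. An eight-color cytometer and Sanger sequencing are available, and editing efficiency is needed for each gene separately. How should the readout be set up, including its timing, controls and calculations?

I would measure total knockout by surface CD3 loss and gene-specific editing by Sanger sequencing. Each cell expresses either TRBC1 or TRBC2, so a perfect TRBC1-specific guide removes only about 40% of receptors.

1. Remove beads and electroporate about a million cells per condition, ideally from three donors. Include untreated, non-targeting and TRAC guide controls.
2. Read out on days 3 and 7 after electroporation, without introducing the new receptor. Rely on day 7, since activation temporarily lowers CD3.
3. Stain for viability, CD3, TCR alpha/beta, CD4 and CD8. In a second tube, replace TCR alpha/beta with TRBC1 (JOVI.1) and TRBC2 to avoid antibody competition. Include fluorescence-minus-one controls. Weak TRBC2 staining can resemble knockout, and performance varies between reagents and labs, so first check that unedited cells give two distinct clusters with few double negatives.
4. Calculate percentage knockout as 100 × (1 − edited positive fraction/control positive fraction). A TRBC1 fall from 40% to 8% means 80% knockout. Use all live singlets, because gating on CD3 discards your knockouts.
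5. Extract DNA on day 7 and amplify 500 to 700 bases around each cut. Place primers in unique flanking sequence, since the genes are nearly identical. Analyze against control traces with ICE or TIDE.

Sequence both genes for every guide to catch cross-cutting. Cutting both can delete the intervening DNA, which Sanger analysis misses, so add a junction PCR. Before choosing a guide, check that your melanoma receptor is recoded to escape it.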